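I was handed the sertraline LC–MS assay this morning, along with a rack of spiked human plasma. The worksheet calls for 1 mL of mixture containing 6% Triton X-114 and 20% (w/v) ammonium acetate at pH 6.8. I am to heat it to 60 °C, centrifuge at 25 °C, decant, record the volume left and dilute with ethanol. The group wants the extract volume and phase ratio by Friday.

Before I pour anything, I need to know where the surfactant will sit. Decanting assumes it is on the bottom, but with 20% ammonium acetate it can have aqueous liquid both above and below. I would pour away the top layer and unknowingly record the bottom one as extract. If that layer were as large as the extract, my volume would be double the truth, and my replicates could still agree.

I can't be certain our plasma will behave that way, since the evidence is narrow, so I'll run one pilot and look for the viscous band. If I count three layers, I'll decant the top one and keep it. Then I'll slide a microsyringe needle to the very bottom and slowly draw out the lower liquid, keeping that too. A second spin will show whether I missed any.

Only then will I measure the surfactant volume, Vs, and add ethanol. My phase ratio will be Vs/(Vupper + Vlower), using both saved aqueous volumes. I'll also assay those fractions for lost sertraline.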